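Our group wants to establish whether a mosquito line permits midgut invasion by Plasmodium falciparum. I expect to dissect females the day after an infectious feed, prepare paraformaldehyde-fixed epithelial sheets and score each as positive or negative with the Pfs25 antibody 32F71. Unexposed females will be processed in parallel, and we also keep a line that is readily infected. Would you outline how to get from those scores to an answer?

Each positive score requires both an invading ookinete and an antibody that reveals it. In paraformaldehyde-fixed sheets, 32F71 fails at that job, so invaded guts look like your unexposed ones, which cannot flag the error. Only one protocol supports this finding, and it remains unexplained. Check yours by infecting the susceptible line, staining during invasion and holding back females until day 10. If they carry many oocysts although the sheets were empty, the stain failed. Until it displays ookinetes within the epithelium, decide whether your line is invaded from serial sections stained with Giemsa.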